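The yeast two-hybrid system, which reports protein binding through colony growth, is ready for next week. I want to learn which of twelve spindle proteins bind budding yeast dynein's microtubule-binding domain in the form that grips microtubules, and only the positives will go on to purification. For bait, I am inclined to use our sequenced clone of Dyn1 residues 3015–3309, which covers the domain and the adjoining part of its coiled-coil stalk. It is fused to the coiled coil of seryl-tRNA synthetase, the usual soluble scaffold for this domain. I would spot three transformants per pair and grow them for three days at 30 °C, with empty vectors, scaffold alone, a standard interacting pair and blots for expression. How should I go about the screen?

Dynein's microtubule-binding domain switches between strong and weak binding as the two helices of its stalk slide past each other by about one helical turn. The alignment called the alpha register grips tightly, while the beta registers bind much more weakly. In intact dynein, the motor ring controls that alignment. In your bait, the synthetase coiled coil takes its place, so the junctions set the register.

Residues 3015–3309 therefore tell you which protein is present, but not which state it holds. A coiled coil repeats every seven residues, and shifting one junction by three or four can favour the weak form while leaving the fusion soluble and intact. A long stalk may also let the register slip before it reaches the domain. Your blots, scaffold control and standard pair could all look perfect while a partner specific to the gripping form gave no growth. Because only positives go forward, you would lose it for good.

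Other concerns are smaller. A prey could bind the synthetase, or the bait could activate the reporter itself, but scaffold alone and empty vectors reveal those cases. Poor expression would show on the blots. A native yeast protein could bridge bait and prey, but that false positive would fall out when you tested the purified proteins.

I would hold off using this clone until its state is established. I am confident that register matters, though I cannot tell from the boundaries alone which one you have. First, map both junctions against the stalk's seven-residue repeat and, unless they already impose the alpha register, rebuild the fusion so that they do, preferably with a short stalk. Second, confirm that this one fusion binds tightly by pelleting it with microtubules over a range of concentrations, alongside a weak-register version. Then screen all twelve proteins against the verified bait with the spotting and controls you described, even if that means starting later than next week.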